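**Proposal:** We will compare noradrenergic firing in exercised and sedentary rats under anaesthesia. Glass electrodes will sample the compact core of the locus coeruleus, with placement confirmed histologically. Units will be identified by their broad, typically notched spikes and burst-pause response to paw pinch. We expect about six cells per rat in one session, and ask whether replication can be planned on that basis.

**Review:** The numbers depend on admitting only cases that fit a standard description, which biases a sample if a real subgroup doesn't fit. Computational chemists can lose their most useful receptor model that way, by demanding the familiar binding pose. In A7, likewise, putative noradrenergic spikes may be unnotched and unremarkable in width, and a trough time over about 1.7 times the first phase is the better guide.

Here, though, the description is being used where it was established. The rat locus coeruleus core is almost entirely noradrenergic, and these signs are well supported there under anaesthesia. There is no scattered population to pick out from intermingled neighbours.

Keep the identification as written. Treat cells as nested within rats, and set the number of animals from the expected effect and between-animal variation.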